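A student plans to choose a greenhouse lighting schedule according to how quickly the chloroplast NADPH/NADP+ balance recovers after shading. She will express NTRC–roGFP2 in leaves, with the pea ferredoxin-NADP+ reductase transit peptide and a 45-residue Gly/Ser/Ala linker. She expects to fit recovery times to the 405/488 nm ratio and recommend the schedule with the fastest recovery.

Question 1: Will this construct support her recommendation?

It will not. Bench experience is that the 45-residue version fails to accumulate in chloroplasts despite the transit peptide, so she would have no chloroplast recovery times to compare.

Question 2: What should she change?

She should use the 30-residue linker and keep the transit peptide. That version reaches chloroplasts and responds essentially the same to NADPH in vitro.

Question 3: When can she rank the schedules?

She should first confirm that the sensor overlaps with chlorophyll fluorescence, then fit and rank recovery times from those chloroplasts.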